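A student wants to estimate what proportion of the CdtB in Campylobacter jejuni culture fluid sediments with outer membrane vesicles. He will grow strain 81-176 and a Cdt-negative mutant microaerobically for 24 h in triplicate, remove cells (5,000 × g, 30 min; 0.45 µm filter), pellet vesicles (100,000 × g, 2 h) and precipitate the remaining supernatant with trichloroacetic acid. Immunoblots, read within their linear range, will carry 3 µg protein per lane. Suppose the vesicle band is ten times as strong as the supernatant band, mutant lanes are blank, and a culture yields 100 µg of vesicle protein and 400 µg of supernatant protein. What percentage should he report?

The lanes carry equal protein, so each band measures CdtB per microgram and must be scaled by the size of its fraction. The vesicles contribute 10 × 100 = 1,000 units and the supernatant 1 × 400 = 400 units. Comparing the bands alone would give 91%, overlooking the fourfold larger supernatant pool. Any broth protein in that pool cancels out, provided the same preparation and assay were used for the yield and the loading.

Of the handling steps, trichloroacetic acid deserves the most thought because only one fraction meets it. It denatures CdtB, which hardly matters for a denaturing blot, but precipitation and redissolving can be incomplete. Losing 20% of the soluble CdtB would make the true figure 67%, and he would have to lose 60% to bring it down to half. A protein of about 30 kDa should be recovered reasonably well from a properly washed and dissolved pellet, so I would expect a shift of a few points.

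The filter can also adsorb protein and retain vesicle clumps. However, most vesicles are far smaller than 0.45 µm, and a 20% selective loss of them would only move the true figure to 76%. With a low-binding membrane, this is a minor concern.

Finally, the ultracentrifuge could bring down CdtB that is not on vesicles. Free CdtB and the holotoxin are too small to pellet efficiently in two hours, and trapped liquid is a tiny share of the volume. Aggregates could contribute, but that would matter for a claim of physical packaging, whereas he is asking what sediments. The blank mutant lanes support the identity of the band.

He should report that about 71%, or roughly 70%, of the CdtB recovered from cell-free culture fluid sediments with the vesicle fraction, calculated as 1,000/1,400 and worked out separately for each culture.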